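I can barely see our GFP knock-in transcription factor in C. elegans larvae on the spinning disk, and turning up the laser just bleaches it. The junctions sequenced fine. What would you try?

I would turn the laser down, lengthen the exposure and bin the camera. Many transcription factors are scarce enough that a correct knock-in looks like this. Start with 500 ms to 1 s, 2 × 2 binning and a 60× objective of NA 1.3 or higher. Find the cells in transmitted light so you don't bleach them while focusing, and take only a few planes. Long exposures need still worms, so use 5 mM levamisole, or polystyrene beads on a 10% agarose pad.

Image N2 at identical settings, since faint nuclear signal absent from N2 is probably real. If it is still marginal, try these in order:

- Check the stage. Many factors peak briefly or oscillate with the moult, so scan a mixed population and use published expression data to choose cells and times.
- Reduce background. Use a narrow GFP bandpass filter and well-fed animals, and choose nuclei nearest the coverslip. Gut granules usually also appear in the red channel, which helps you discount them.
- Try widefield with deconvolution. It collects more light than a spinning disk and often wins in thin L1 and L2 larvae. If another dim strain that normally works also looks poor on the disk, have the alignment and filters checked.
- Reconsider the tag. Good junctions don't show that you tagged the abundant isoforms or that the GFP is free of mutations, so check the gene model and sequence the whole insert. If you used a self-excising cassette, confirm that it is gone. A loss-of-function phenotype would argue for tagging the other end.

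If the protein is simply too scarce, anti-GFP staining amplifies the signal without a new strain, and smFISH will show which cells to examine. For live work, I would rebuild with tandem GFP11 repeats, such as seven copies, in a strain expressing GFP1-10 in your tissue. That can give several times the signal, but check that the factor still functions.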